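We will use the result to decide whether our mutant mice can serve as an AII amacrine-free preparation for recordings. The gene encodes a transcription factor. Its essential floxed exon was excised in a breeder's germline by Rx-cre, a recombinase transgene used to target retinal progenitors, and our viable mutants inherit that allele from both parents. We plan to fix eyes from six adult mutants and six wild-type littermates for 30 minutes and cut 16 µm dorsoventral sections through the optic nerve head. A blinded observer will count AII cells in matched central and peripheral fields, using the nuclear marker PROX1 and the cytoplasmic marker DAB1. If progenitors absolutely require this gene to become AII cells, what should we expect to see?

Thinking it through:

Could any retinal progenitor still carry a working copy of this gene? With Rx-cre, I would ordinarily worry about patchy recombination, since cells that escape excision keep dividing and can populate whole columns of retina. Here, though, excision happened in a breeder's germline, and the mutants inherited the deleted allele from both parents. Every cell has lacked the essential exon since fertilization, so the timing and reach of Cre expression no longer matter.

Might the retina make up the deficit on the way to adulthood? Progenitors denied one fate can die or adopt another, and neighboring circuits can adjust. But if a related factor could substitute and produce AII cells, the requirement would not be absolute. The adult mouse retina also does not spontaneously replace missing neurons to any useful extent. Under the stated hypothesis, I see no route by which the population could return.

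Would the staining then be blank? No, because PROX1 also labels horizontal cells, bipolar cells and some other amacrine cells. The informative cell has a PROX1-positive nucleus within DAB1-positive cytoplasm at the inner edge of the inner nuclear layer. Using both markers and position separates AII cells from those neighbors, while the littermates will show whether staining works after the brief fixation.

What if the mutant retina thins with age and distorts the counts? Altered dimensions could shift density somewhat, but AII cells are abundant, and that would not turn a normal population into zero across central and peripheral fields in six animals. Matched sections and blinded counting are ample for so large an effect.

If the requirement is absolute, I confidently expect essentially no PROX1 and DAB1 double-positive AII cells in any mutant, centrally or peripherally, with no spared patches. Wild-type littermates should show the usual regularly spaced row, and PROX1 should persist in other cell types that do not need the gene. The experiment can go ahead as planned.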